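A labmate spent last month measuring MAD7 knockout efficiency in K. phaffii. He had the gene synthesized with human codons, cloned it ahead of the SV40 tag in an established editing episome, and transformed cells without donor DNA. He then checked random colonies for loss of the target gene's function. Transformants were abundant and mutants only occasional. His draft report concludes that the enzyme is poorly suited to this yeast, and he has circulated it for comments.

Counts like these arise from a chain of events: the nuclease must be made, enter the nucleus and cut, and repair must then spoil the gene. Selection shows only that the plasmid is present. His low rate therefore describes one construct and cannot establish that MAD7 is unsuitable.

The likeliest weakness is the SV40 nuclear localization signal. Although adequate for Cas9, it generally gives very little MAD7 editing in K. phaffii. He should exchange it for the host's Set7 signal, placed in frame between the last MAD7 residue and the stop codon.

That swap may not be sufficient, because the benefit varies severalfold among human codon optimizations. He should also build an unaltered copy of a coding sequence known to work with Set7, or several alternatives if he cannot obtain one.

Evidence across loci and vectors is thin, so he should run these beside his original plasmid with a common GUT1 guide, record transformant numbers, score 40–70 colonies each for weak glycerol growth, and sequence a few. His report should identify the exact gene and signal behind every rate.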